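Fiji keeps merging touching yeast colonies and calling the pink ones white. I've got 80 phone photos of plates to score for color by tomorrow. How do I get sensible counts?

Find the colonies first, then measure their color on the original photo, since thresholding in grayscale loses the distinction between pink and white.

On a duplicate, select the agar inside the rim and clear the outside. Split the channels and threshold whichever shows all colonies best, usually red on a dark background. Run Process > Binary > Watershed, then Analyze Particles with Add to Manager ticked, circularity around 0.6 to 1.0, and a minimum size that excludes dust.

Convert the original to Lab Stack under Image > Type and measure those outlines on the a* channel, where higher means redder. Set cutoffs using about 20 colonies of each color that you've judged by eye. Phone white balance drifts, so subtract each photo's agar value first. Check against hand counts on five varied plates, then record a macro and batch the rest, saving overlays to catch merged colonies.

Give this an hour. If it still disagrees with your eye, use the Multi-point tool with one counter per color. At three minutes a plate, that's four hours. If you only need proportions, score the well-separated colonies in the same preselected sector of each plate, aiming for about 100, with the sample names hidden.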